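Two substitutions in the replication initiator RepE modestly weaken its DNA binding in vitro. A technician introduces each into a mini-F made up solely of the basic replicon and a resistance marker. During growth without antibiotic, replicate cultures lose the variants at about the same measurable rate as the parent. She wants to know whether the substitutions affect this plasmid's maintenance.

Question 1. When does parent-like loss call for supplying partition proteins from another plasmid?

Answer. It does when weakened partition genes are expressed beside their centromere, which can mask defects.

Question 2. Does that apply here?

Answer. No. This construct has neither partition genes nor a centromere, so the direct comparison stands.

Question 3. What should she report?

Answer. She should give L = 1 − (Fₙ/F₀)^(1/n), where F is the resistant fraction and n counts generations, with its uncertainty. Neither substitution detectably changes maintenance under these conditions.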